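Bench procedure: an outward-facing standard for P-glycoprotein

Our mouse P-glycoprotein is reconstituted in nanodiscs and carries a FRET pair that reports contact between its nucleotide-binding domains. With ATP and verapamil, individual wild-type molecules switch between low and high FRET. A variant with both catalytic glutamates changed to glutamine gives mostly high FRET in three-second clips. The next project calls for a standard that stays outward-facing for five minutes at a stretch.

1. Lengthen frames and lower laser power until traces cover five minutes, because short clips make cycling molecules look locked.
2. Image the mutant alongside wild type with and without 1 mM orthovanadate, keeping verapamil and 5 mM Mg-ATP present. Blocking hydrolysis need not delay reopening, and vanadate can leave many molecules open.
3. Measure each sample's closed fraction and mean closed dwell, since abundance does not establish duration. Remove bleaching's contribution using 1/τ_closed = 1/τ_observed − k_bleach.
4. Choose a well-populated trap that clearly outlasts untreated wild type. Half survive five minutes only when τ_closed exceeds about 430 seconds.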